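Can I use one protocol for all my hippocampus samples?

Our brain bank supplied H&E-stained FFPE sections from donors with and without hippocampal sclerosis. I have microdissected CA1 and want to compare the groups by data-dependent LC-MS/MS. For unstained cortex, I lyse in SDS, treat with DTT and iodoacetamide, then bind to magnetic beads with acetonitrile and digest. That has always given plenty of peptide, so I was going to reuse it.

Treating the lysate with DTT and iodoacetamide works for unstained cortex, but after H&E it can leave you with just a fifth of the usual peptide. The bead washes that follow cannot be trusted to undo this. Eosin may react with iodoacetamide and hamper digestion, though that explanation is unproven.

Put the SP3 clean-up ahead of both reagents, and yield should resemble that of unstained brain. De-crosslink in plain 2% SDS, 300 mM Tris, pH 8. Bind each cleared CA1 extract to 200 µg of beads by shaking with 2.5 volumes of acetonitrile for 10 minutes. Remove the supernatant, then wash with 70% ethanol twice and acetonitrile once.

Add 80 µL of 50 mM ammonium bicarbonate. This is when you reduce (10 mM DTT, 50 °C) and, after cooling, alkylate (20 mM iodoacetamide, 22 °C, dark), allowing 45 minutes apiece. Finish with trypsin and peptide clean-up.

The evidence is narrow, so pilot both orders on adjacent stained and unstained sections from several donors. Judge by fluorometric yield per tissue area, since equal injections disguise losses.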